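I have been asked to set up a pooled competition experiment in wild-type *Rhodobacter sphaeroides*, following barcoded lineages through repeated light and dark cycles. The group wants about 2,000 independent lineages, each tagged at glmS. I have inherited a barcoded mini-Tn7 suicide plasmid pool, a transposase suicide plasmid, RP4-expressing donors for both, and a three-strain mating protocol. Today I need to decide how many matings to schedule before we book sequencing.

Everything depends on integrant yield, and I cannot assume any. This cross can leave wild-type *Rhodobacter* plates empty even with RP4 in both donors, so simply multiplying spots is a poor bet.

I will include a DAP-auxotrophic pEVS104 helper strain immediately. Because I need thousands of events, I will also start building a recipient that constitutively expresses tnsABCD from a pBBR1 plasmid. Transient transposase expression is probably limiting, and having it already present should help substantially. I will grow that strain under plasmid selection before mating in the barcodes.

Support for both changes is slim, so a pilot comes before booking. Frequency is resistant CFU divided by total recipient CFU, and expected colonies are frequency times recipients plated. If I measured 10⁻⁶, I would need to plate 2 × 10⁹ recipients, plus a margin for duplicate barcodes and curing.

I must then remove the plasmid by unselected growth and patching, expecting roughly a third of cells to lose it in a day. Before pooling, I will spot-check junctions and compare growth with the parent.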